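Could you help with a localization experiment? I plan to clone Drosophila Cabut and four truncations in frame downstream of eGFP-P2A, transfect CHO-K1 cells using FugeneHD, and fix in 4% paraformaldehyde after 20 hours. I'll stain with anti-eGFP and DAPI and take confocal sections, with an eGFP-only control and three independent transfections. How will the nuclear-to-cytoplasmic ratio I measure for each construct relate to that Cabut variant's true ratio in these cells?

The natural expectation is that eGFP marks wherever each Cabut variant goes. Full-length Cabut, a zinc finger transcription factor, should then give a high nuclear-to-cytoplasmic ratio, and truncations lacking its localization signal should give lower ones.

That depends on eGFP staying attached. With any fusion, proteolysis could release some eGFP, which at about 27 kDa diffuses through nuclear pores. In an ordinary fusion this is often a minor fraction, but your constructs separate the tag by design. P2A makes the ribosome skip a peptide bond, producing eGFP with a short peptide tail and a separate Cabut protein with an extra N-terminal proline. Skipping is usually efficient, so most of what your antibody detects will be free eGFP.

All five constructs should therefore look much like the eGFP-only control, with signal throughout the nucleus and cytoplasm and a ratio of roughly one or a little above. The small unskipped fraction could add some nuclear enrichment, but its size may vary between constructs, so you couldn't reliably work back to the true ratio. Three transfections would simply reproduce the same misleading result.

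Before cloning, replace P2A with a flexible glycine-serine linker, and check on an anti-GFP western blot that each fusion runs at its expected size with little free eGFP. Small truncations may still enter the nucleus passively, so a larger tag such as tandem eGFP helps if you are mapping an import signal. Alternatively, keep eGFP-P2A as a transfection marker, put an HA or FLAG tag on each Cabut variant, and stain for that.

As designed, the ratio you measure will mainly describe free eGFP and will tell you almost nothing about where each Cabut variant is.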